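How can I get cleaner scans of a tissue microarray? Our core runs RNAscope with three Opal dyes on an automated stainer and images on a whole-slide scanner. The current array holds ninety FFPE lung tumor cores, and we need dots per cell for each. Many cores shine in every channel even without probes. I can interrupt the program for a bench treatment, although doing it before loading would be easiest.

Interrupt after AMP3, ahead of any HRP or Opal, and photobleach there. Doing it before loading compromises staining, probably by damaging unhybridized RNA, whereas completed amplification trees still give countable dots. After the run, you would risk bleaching your dyes.

Rinse in PBS and immerse the slide in fresh 4.5% hydrogen peroxide with 24 mM NaOH in PBS for 30 minutes on a white lightbox. Rinse thoroughly with sterile deionized water, then wash buffer, and resume. This isn't proven lossless, so first compare PPIB counts on spare sections with and without the treatment.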